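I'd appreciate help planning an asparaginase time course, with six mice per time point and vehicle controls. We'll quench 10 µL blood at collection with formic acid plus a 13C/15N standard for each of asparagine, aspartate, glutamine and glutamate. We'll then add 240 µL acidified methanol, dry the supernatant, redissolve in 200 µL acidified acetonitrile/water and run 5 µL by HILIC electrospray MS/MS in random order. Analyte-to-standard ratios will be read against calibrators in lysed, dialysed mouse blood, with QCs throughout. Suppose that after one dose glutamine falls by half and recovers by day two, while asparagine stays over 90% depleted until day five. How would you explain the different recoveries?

A biological explanation requires that the ratios mean the same thing in samples and calibrators. Fresh blood contains salts and small metabolites that dialysis removes, so ion suppression could differ between them. To bias a ratio, however, suppression must affect an amino acid differently from its own standard. The 13C/15N standards coelute with their analytes and ionise essentially identically, and they are added before extraction, so both suppression and recovery losses cancel. Any residual error should be far too small to create a twofold or tenfold change, particularly against vehicle blood processed alike.

Treated samples also contain asparaginase, which the calibrators and vehicle samples lack. Continued hydrolysis in the tube could mimic prolonged depletion, but it would require the enzyme to remain active after collection. Immediate formic acid quenching followed by acidified methanol stops it, and standards present from the quench would largely track any subsequent loss.

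The different recoveries are therefore best explained by substrate preference and resupply as the drug clears. The usual E. coli enzyme has a Km for asparagine of roughly 10 µM, whereas its glutaminase activity is much weaker, with a millimolar Km. Glutamine is also roughly ten times more abundant and is rapidly replenished by glutamine synthetase, especially in muscle. Only the high early enzyme levels can compete with that supply, so glutamine halves and recovers by day two. Much less enzyme suffices to outpace the smaller asparagine supply from diet, protein turnover and synthesis, keeping asparagine depleted until activity falls below that lower threshold around day five.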